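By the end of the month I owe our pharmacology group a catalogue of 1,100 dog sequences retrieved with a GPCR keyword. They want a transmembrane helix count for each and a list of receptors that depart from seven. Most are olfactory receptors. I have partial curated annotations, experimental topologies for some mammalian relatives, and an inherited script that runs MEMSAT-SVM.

Running the script alone could give me a list made mostly of software errors. With so many similar receptors, one weakness can recur hundreds of times, which a nonredundant benchmark would hide. A predictor rated around 80% can drop to about half within a family, despite using profiles on a famous fold. My plan is as follows.

1. I will estimate the expected seven-helix fraction from curated annotations, since the keyword probably caught some nonmembers.
2. I will trim transit and signal peptides, forcing the new N-terminus to be non-cytosolic wherever a signal peptide came off.
3. I will run different algorithms, including MEMSAT-SVM, TMHMM, HMMTOP and Philius, and score them on well-characterized members of each large subfamily. This deserves the most time, especially for the olfactory group.
4. I will borrow experimental topology only from homologs with over 40% identity, over 80% of my query's length, and every helix inside the alignment.
5. Each predictor gets its per-protein accuracy, between 0 and 1, as its weight, and experimental evidence gets about 20. For each residue, I will sum the weights behind each label and divide by the total weight. Those supports become constraints in a topology hidden Markov model.
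6. I will average the posterior probabilities of the labels along the best path to get reliability. About 0.85 is my provisional cutoff, to be recalibrated on known receptors.
7. I will look over every count other than seven, every split vote and every low reliability before calling a receptor unusual.

If the group only needs a summary plot, curated counts should do as well where available, though many are predictions too.

Labs have had mixed results, with older versions and unexplained reversals in ranking, so our script could turn out fine. I will check it and the consensus on known receptors kept out of the tuning.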